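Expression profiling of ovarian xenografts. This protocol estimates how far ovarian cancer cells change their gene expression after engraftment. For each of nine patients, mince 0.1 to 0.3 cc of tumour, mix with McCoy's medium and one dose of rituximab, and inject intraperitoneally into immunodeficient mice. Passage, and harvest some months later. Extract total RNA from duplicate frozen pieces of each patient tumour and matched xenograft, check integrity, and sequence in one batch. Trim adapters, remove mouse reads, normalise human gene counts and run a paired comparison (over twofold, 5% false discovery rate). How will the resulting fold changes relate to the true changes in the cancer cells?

The fold changes will overstate how much the cancer cells have changed, chiefly through false downregulation of stromal and immune genes.

A patient tumour contains fibroblasts, vessels and leukocytes, all of which yield human reads. Over months of growth and passage, these cells are largely lost or replaced by mouse cells. Removing mouse reads therefore leaves nearly pure cancer cells to be compared with a mixture.

The imbalance is easily large enough to pass a twofold threshold. Genes such as COL1A1, PECAM1 and PTPRC may fall tenfold or more without any change in the cancer cells. Cancer-specific genes shift upwards more modestly: if cancer cells supplied 60% of the patient RNA, the rise would be roughly 1.7-fold, depending on normalisation. Because the bias runs the same way in all nine pairs, paired testing will report it as significant.

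To estimate the cancer cells' own changes, compare sorted or microdissected cancer cells from both sources. Adjusting for tumour purity and flagging stromal genes gives only a partial correction.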